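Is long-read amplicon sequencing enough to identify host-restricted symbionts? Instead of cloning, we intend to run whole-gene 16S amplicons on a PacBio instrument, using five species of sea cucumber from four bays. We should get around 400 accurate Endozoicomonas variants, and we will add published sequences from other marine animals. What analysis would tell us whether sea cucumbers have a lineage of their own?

Accurate long reads still don't make one tree sufficient. For hundreds of near-full-length Endozoicomonas sequences, likelihood, parsimony and Bayesian trees disagree pairwise on about two-thirds of their splits, even within one gene copy type. Several host-specific clades nevertheless hold across all three, and you need to learn whether yours does.

One genome can contain divergent 16S copies, so first sort your variants and references by type, looking for diagnostic differences between copies from the same genome. Keep the dominant type and tally each host's losses. This is a precaution whose benefit hasn't been demonstrated.

Realign with the other hosts' references and outgroups such as Hahella and Zooshikella. From that alignment, infer all three trees, bootstrapping likelihood and parsimony 1,000 times and checking Bayesian convergence. Record the fraction of splits each pair doesn't share. Then take the strict consensus, which retains only clades present in every tree. Expect most branching to collapse.

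Claim a sea cucumber lineage only if it remains, contains sea cucumber sequences alone, and spans several species and bays. Report any candidate that collapses as unresolved.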